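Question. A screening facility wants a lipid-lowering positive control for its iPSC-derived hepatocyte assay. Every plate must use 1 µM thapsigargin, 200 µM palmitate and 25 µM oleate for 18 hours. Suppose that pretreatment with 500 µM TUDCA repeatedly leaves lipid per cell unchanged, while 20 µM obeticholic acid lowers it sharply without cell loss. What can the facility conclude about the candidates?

Model answer. This is a negative result under a very strong, mixed stimulus. Such results can mislead about mechanism, because one component may maintain the response while another is being countered. Indeed, TUDCA can reduce thapsigargin-enhanced lipid at 0–50 µM palmitate yet fail at 200 µM. A claim about ER stress would therefore require a palmitate series with fatty-acid-only controls.

The facility, however, needs only a compound that works in its compulsory cocktail. Whether TUDCA is masked or inactive, it cannot show that a plate has performed properly, and success at a lower load would not change that.

The straightforward reading stands. Reject TUDCA at this dose, and use 20 µM obeticholic acid, given 24 hours before the cocktail.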